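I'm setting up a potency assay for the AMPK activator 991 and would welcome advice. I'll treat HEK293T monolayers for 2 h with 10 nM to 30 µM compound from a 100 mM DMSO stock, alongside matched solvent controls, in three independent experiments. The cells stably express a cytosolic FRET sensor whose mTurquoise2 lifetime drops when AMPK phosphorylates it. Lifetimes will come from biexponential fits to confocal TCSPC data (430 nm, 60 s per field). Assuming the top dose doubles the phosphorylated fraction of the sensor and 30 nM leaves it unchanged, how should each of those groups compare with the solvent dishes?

Biexponential FRET analysis was developed for donors with a simple decay, measured in thin samples with little competing fluorescence. It relies on lifetime changes reflecting energy transfer alone. mTurquoise2 has a nearly monoexponential decay and is insensitive to physiological pH changes, while a monolayer scatters little light. The sensor may adopt more than two conformations, so fitted amplitudes need not equal phosphorylated fractions, but mean lifetime will still fall as phosphorylation rises.

The method also assumes that the treatment is optically silent. Fluorescence from 991 would have to supply at least a few percent of the detected photons to distort the response appreciably. Its aromatic system should absorb mainly in the ultraviolet, making that unlikely at 430 nm beside a bright donor. Solvent effects are similarly negligible, since the top dose contains only 0.03% DMSO and the controls are matched.

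The 30 µM group should therefore show a clearly shorter mean lifetime than the solvent dishes, while the 30 nM group should be indistinguishable from them. Doubling phosphorylation will not halve the lifetime. The drop depends on the basal phosphorylated fraction and the sensor's range, and is roughly estimated at one to a few tenths of a nanosecond.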